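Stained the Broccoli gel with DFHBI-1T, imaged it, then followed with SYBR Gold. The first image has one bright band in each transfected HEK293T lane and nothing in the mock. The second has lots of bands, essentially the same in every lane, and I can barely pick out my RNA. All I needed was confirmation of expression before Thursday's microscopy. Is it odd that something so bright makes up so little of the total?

No, that's just what a successful Broccoli gel looks like. One bright DFHBI-1T band in each transfected lane, with none in the mock, is the confirmation you needed.

DFHBI-1T lights up when bound to folded Broccoli, so even a little stands out against a dark background. SYBR Gold stains everything, and total RNA is overwhelmingly rRNA and tRNA. The matching patterns simply show that your loading was even.

Go ahead on Thursday, with this as a starting point:

1. Plate the cells on glass coated with poly-D-lysine, since HEK293T cells detach easily during medium changes.
2. About 30 minutes before imaging, switch to warm medium without phenol red, containing 20 to 40 µM DFHBI-1T. Image live and leave the dye in.
3. Use a GFP filter set, and include mock cells with the same dye and exposure to establish background.
4. Focus in brightfield and keep exposures short. The signal fades quickly under continuous light but recovers in the dark as fresh dye binds.

Cells can look dimmer than the gel suggests because Broccoli folds less well inside them. If so, try BI, a related dye that gives a brighter, more stable signal.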